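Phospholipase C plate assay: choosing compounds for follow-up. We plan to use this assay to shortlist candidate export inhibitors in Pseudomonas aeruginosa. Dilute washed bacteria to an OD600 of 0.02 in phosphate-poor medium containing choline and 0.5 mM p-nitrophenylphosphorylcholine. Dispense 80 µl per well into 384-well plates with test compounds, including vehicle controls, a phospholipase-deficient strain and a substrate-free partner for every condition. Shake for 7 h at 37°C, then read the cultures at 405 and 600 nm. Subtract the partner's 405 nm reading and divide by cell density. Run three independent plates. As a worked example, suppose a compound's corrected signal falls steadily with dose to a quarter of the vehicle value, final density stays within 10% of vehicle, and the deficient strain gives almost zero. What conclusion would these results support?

If I imagine this shortlist disappointing me, my first suspect is scattering, because the bacteria remain in the wells and contribute at 405 nm. But the substrate-free partner subtracts that contribution, along with compound colour and most pigment. A false 75% drop would require a large, dose-dependent mismatch between partners. With density within 10% of vehicle and the deficient strain reading almost zero, I find that unlikely.

Next I consider the colour itself. Nitrophenol has a pKa near 7.1, so acidification weakens its absorbance without affecting the enzyme. Starting near neutrality, a fourfold loss would require a drop of roughly 0.8 pH units. That seems unlikely in buffered medium with screening concentrations of compound and normal growth.

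The step these controls really cannot see is where activity was lost. The signal requires induction, synthesis, export and catalysis, so a compound that inhibits the enzyme or reduces its expression could give the same pattern. That is plausible enough to prevent a claim about mechanism, but separating those possibilities is the normal purpose of follow-up on a shortlist.

I would conclude that the compound reduces phospholipase C activity per unit of culture density in a dose-dependent way, by about 75% in this readout, without appreciably reducing final growth. It belongs on the shortlist as a candidate export inhibitor. I would next add it to cell-free supernatant from untreated bacteria to test for direct inhibition, then compare cell-associated and secreted enzyme protein to distinguish blocked export from reduced production.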